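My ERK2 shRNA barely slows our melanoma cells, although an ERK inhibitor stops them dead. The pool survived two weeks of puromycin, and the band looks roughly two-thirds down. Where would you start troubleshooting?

I'd start by checking whether ERK output has fallen at all. The inhibitor blocks both ERK1 and ERK2, whereas your cells retain ERK1 and a third of their ERK2, which is often plenty. Blot for phospho-RSK, DUSP6 and total ERK1/2 in control, knockdown and inhibitor-treated cells. Phospho-ERK alone can mislead because feedback pushes it back up.

These are the causes I'd consider, in order.

1. The knockdown is too shallow. If output is preserved, test three or four more hairpins, aiming for about 90% protein loss with two of them.

2. ERK1 is covering. Compare ERK1, ERK2 and combined siRNAs at 10 to 20 nM, blotting at 72 hours and counting cells through day five. This is also the quickest way to separate the first two causes, as arrest with deeper ERK2 depletion alone means depth was the problem.

3. Selection favoured weak knockdown. Two weeks gives those cells time to overtake any that arrested. Compare your pool with cells four days after fresh transduction, and switch to a doxycycline-inducible hairpin if the early knockdown is stronger.

If RNAi can't suppress output, try Cas9 RNPs and assay the pool within a week. Should cells keep growing with output as low as under drug, test a structurally unrelated ERK inhibitor and a MEK inhibitor to check that the arrest is on-target.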